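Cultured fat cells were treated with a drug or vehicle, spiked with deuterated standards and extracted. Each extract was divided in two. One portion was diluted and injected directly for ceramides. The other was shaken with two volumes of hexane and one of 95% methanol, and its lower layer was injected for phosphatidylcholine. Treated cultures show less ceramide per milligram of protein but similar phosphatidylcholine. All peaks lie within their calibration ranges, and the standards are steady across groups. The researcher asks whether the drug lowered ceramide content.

**Question 1. When can defatting with these solvents weaken a ceramide measurement?**

It does so when ceramides are read from the methanol layer. Water shifts them into hexane regardless of chain length, and 95% methanol yields less than half the signal of anhydrous methanol. In that situation, cutting the water to 2% preserves more ceramide while still removing most fat.

**Question 2. Could that loss have occurred here?**

It could not, because the ceramides were measured in the portion injected directly, which never underwent the partition. The defatted portion supplied only phosphatidylcholine, and that class remains in methanol at 5% water. Neither preparation needs changing.

**Question 3. How should the researcher interpret the data?**

The ordinary analysis applies. She should convert each ratio of ceramide to internal standard into an amount using the calibration, divide by protein, and compare independent cultures, reporting the difference with a confidence interval. If the decrease exceeds what replicate variation would explain, she can conclude that the drug lowered ceramide content under these conditions.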